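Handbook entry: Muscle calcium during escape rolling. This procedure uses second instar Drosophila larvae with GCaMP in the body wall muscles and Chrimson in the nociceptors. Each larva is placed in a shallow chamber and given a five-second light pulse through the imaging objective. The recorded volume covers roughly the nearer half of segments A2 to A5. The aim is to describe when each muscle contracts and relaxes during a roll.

1. Decide which phase you need first, because the trigger appears to determine what you see.
2. For contraction, stimulate as above. Larvae roll toward nociceptive input, so roughly four rolls in five show the facing muscles shortening into the C-bend.
3. For relaxation, allow six rolls per usable movie, or activate the downstream Goro neurons, which can yield either view.
4. Log phase separately from direction, since balanced directions can conceal unbalanced phases. Analyze each view separately.
5. Count phases before excluding movies, because the ratio is known from only one preparation.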